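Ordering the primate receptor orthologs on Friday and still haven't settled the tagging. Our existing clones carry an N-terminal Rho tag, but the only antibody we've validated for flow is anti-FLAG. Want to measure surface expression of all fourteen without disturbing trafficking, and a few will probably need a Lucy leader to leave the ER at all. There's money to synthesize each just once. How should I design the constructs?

I'd give all fourteen the same layout: Kozak sequence, Lucy leader, a single FLAG, your existing Rho tag, then the receptor with an untagged C terminus. Lucy-FLAG-Rho is an established arrangement for odorant receptors. Lucy is cleaved, leaving FLAG exposed for your antibody, while Rho keeps its trafficking benefit. Using it throughout also avoids confounding species differences with tag differences.

Pay to synthesize only the receptor coding regions, and put the tags in the vector, so any later change is just a subcloning job. Before Friday, I'd settle these details.

- Flank every receptor with the same unique restriction sites, ideally those in your Rho vector, and exclude them internally. Translate each assembled construct to check the frame and stop codon.
- Use one codon optimization policy for all fourteen, since it can affect expression.
- Avoid 3xFLAG, which adds considerable charge and departs from the tested design.
- Check your antibody clone. M2 tolerates FLAG in different positions, whereas M1 needs calcium and a free FLAG N terminus, making it dependent on exact cleavage.

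No tag is guaranteed to be neutral, and Lucy and Rho deliberately boost trafficking. If your question is how the orthologs differ in their own ability to reach the surface, Lucy could mask those differences. In that case, use a FLAG-Rho vector for the main comparison and the Lucy version as a rescue series. If matching your old data matters most, keep Rho alone and validate the 4D2 anti-rhodopsin antibody, which recognizes that tag. The 1D4 clone binds rhodopsin's C terminus and won't work.

Before cloning the whole set, compare one good and one poor trafficker from your existing clones in the old and new formats by odorant dose response. For flow, cotransfect constant amounts of RTP1S and GFP, stain unpermeabilized cells on ice, and gate on live, GFP-positive cells, with a Rho-only receptor as the negative control. Harvest without trypsin, because it can cut FLAG off.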